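Three grams of food a day is the ration that helps tip cold-acclimated Syrian hamsters into hibernation. With cold, short days and plenty to eat, they take around three months, so a brief study could miss the ability altogether. Shortage is a strong trigger. What I take from this reading is that generous conditions can conceal what an organism does under pressure.

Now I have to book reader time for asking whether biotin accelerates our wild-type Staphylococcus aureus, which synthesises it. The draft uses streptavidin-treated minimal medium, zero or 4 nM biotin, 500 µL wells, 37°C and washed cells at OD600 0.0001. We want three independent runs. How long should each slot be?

I'd be scheduling a general question around a single, favourable setting. An outside supply tends to count only when need outruns what can be made internally. The optimal temperature is my version of the well-stocked cage, and three tidy runs might wrongly persuade me that biotin never helps. The match is loose, though. The hamsters get there eventually, whereas waiting longer won't separate equal growth rates. I have to change the condition.

For this organism, biotin's advantage can disappear at 37°C while at 30°C it brings doubling time down from about four hours to two and a half. So I'll book for 30°C and size the slot for the unsupplemented wells. Time equals lag plus doubling time × log2(target OD/starting OD). Reaching 0.05 takes nine doublings, or about 36 hours plus lag, so I'll reserve at least 40. Since other labs report mixed outcomes, I'll check the first run against a 37°C plate before committing the remaining slots.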